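A fly geneticist would naturally assume that a domain swap which prevents cutting of one guidance receptor does just that in its relative, Robo3. In cultured cells, however, Robo3 is still cut, and loses a partner that boosts its surface abundance. Poor signalling could falsely suggest that cutting matters.

A microbiologist might likewise treat Zymomonas lacking ATP synthase's catalytic part as a blank for that enzyme. Yet the starved mutant also makes little ATP from glucose, which needs no synthase. Nobody knows why.

The shared pattern is an unintended defect counted as part of the intended one.

**Exercise**

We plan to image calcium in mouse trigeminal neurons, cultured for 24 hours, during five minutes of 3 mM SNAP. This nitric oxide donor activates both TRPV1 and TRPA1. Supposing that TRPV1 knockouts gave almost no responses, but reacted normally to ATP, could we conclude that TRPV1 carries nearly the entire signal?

**Solution**

A single deletion is being read without testing the function that should remain. Any hidden loss will enlarge the target's apparent importance. TRPA1, like Robo3's partner binding or the bacterium's glucose response, might be compromised, and ATP shows only that the neurons are viable.

In dorsal root ganglion cultures, deleting TRPV1 can take away almost all slow, TRPA1-mediated SNAP responses. Laboratories report mixed outcomes with other agonists, and for trigeminal neurons this is only a suspicion. To test it, compare knockout amplitudes and responder counts with those of wildtype cells given 1 µM BCTC, a TRPV1 antagonist, three minutes before SNAP. Responses that survive BCTC, but vanish when the TRPA1 antagonist AP-18 is added at 100 µM, would overturn the conclusion.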